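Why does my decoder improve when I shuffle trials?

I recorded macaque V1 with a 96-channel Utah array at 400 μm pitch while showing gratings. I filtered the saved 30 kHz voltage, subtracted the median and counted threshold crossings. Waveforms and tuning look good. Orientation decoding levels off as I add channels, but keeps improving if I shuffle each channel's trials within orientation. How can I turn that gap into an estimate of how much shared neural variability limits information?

Check your spike detection first, because the gap depends on correlations that may be partly electrical. Median subtraction leaves locally shared background, which can trip several electrodes together while waveforms look normal. Shuffling removes those correlations along with the neural ones.

Count crossings that coincide within ±0.5 ms. Chance is about 3% when the partner fires at 30 spikes/s. If many pairs exceed chance, whiten before thresholding:

1. Take the filtered, median-subtracted voltage X, without dead channels, and decompose its channel covariance as EΛEᵀ.
2. Form W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilize tiny eigenvalues.
3. Mark events beyond 3σ in WX. Recompute the covariance and W from X without them, so that both reflect background.
4. Apply the new W to all of X and detect negative peaks, starting at 6σ of the whitened background. Reject deflections beyond 20σ, and keep the lower of minima within 0.2 ms.

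Evidence for this is limited, so confirm that excess coincidences fade while rates and waveforms survive. Then rerun both decoding curves, matching rates if they fell.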